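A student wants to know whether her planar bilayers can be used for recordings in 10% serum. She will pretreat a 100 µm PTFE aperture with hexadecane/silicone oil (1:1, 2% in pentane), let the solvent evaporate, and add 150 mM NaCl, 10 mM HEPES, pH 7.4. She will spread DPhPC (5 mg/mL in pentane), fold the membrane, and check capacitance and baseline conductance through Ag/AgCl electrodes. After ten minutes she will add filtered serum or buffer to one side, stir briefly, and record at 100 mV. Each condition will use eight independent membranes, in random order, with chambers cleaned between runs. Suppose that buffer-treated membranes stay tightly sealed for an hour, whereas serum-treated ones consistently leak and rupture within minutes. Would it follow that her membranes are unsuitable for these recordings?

Folded bilayers are normally used in clean salt solutions, where the lipid film and the oily rim supporting it are left undisturbed. Serum brings albumin, lipoproteins and other surface-active components that can extract lipid, insert into the membrane or disturb that rim. Rapid failure is therefore physically plausible, and the question is whether anything other than serum exposure could produce the same pattern.

Adding liquid to one side creates a pressure difference, and stirring can break a membrane, but the buffer group receives the same handling. Residual pentane, poor pretreatment or the 100 mV holding potential should likewise affect both groups, and an hour of tight sealing argues against them. Serum is close to her buffer in osmolarity, so a tenth by volume should impose little osmotic stress. Proteins can foul Ag/AgCl electrodes and cause drift, but that would not explain a rising conductance ending in rupture. Filtration removes large particles, while cleaning and random order make carryover an unlikely explanation.

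The more interesting objection is that serum might attack the hexadecane and silicone oil support, or the monolayer at the air surface, rather than the DPhPC bilayer itself. Her experiment cannot distinguish these routes. That would matter if she claimed that serum destroys DPhPC bilayers in general, or blamed a particular component. However, the support and monolayers are parts of the preparation she intends to record with, so failure there still makes it unusable. Similarly, heat-treated serum, a smaller aperture or another pretreatment might perform better, but each would be a different recording arrangement.

So yes, I am quite confident that this result would show her membranes, as prepared, to be unsuitable for sustained recordings in this serum at 10% and 100 mV. The test closely reproduces the intended use, and the risk of an unrelated artefact is small. She should go ahead as planned, reading the outcome as a practical limit of this preparation, with the mechanism of failure left open.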